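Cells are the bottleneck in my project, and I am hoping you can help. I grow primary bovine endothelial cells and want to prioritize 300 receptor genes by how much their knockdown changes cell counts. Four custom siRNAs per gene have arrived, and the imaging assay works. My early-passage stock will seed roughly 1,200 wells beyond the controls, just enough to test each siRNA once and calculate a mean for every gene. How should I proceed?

Give each receptor a single well containing an equal mix of its four siRNAs, at your normal total dose, such as 20 nM. Two independent runs will use 600 wells. Your current design consumes every cell without a repeat or any follow-up, and its averages may be no more reproducible than scores from the mixes.

For each plate, take log2(count + 1), subtract the median of the library wells, and divide by 1.4826 times their median absolute deviation. This is reasonable if most receptors have little effect. Confirm that the runs agree, then prioritize by the average score.

Reserve the other cells for newly designed siRNAs, beginning with your most promising receptors. Unintended silencing belongs to the sequence, so a misleading mix will mislead again on a third run.

Findings on pooling vary among laboratories and may not carry over to bovine primary cells. Start by testing a few dozen genes in both formats, equally replicated, against the average of independent designs. So small a check will expose only a large difference, but switch if singles plainly agree better.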